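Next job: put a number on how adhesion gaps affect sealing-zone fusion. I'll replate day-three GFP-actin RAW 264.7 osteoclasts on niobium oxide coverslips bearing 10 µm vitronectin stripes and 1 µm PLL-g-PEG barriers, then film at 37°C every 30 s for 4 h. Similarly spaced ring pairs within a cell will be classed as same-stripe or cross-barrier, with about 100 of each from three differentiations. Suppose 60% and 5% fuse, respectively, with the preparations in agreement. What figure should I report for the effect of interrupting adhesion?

Rings confined to stripes elongate, so same-stripe pairs tend to meet at their curved ends and cross-barrier pairs along their flatter sides. Could shape explain the difference? Flat edges would have to be almost unable to fuse even on continuous vitronectin, yet rings of widely varying size and outline merge on uniform surfaces. Fusion also requires joining two bands of integrin-anchored podosomes, and PEG removes their footing exactly where the join must form. Curvature might shift the rate somewhat, but it is an implausible source of a twelvefold difference, and the elongation is itself a consequence of the barriers.

I'll report that a 1 µm adhesion gap lowers fusion from 60% to 5% over 4 h on this pattern, a drop of 55 percentage points. That is a risk ratio of about 0.08, or a 92% relative reduction. The rough 95% interval on the drop is 44 to 66 points, treating pairs as independent. The final interval will account for pairs sharing a cell, with the three differentiations plotted individually.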